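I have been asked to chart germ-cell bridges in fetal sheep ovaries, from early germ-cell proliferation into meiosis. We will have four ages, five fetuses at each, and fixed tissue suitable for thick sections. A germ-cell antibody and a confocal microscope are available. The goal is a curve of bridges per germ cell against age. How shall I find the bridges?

Whatever I choose must recognise old and new versions equally well. A marker established on one version can leave another uncounted, simply because that one lacks the identifying feature. I remember the DNA test for livestock-associated Staphylococcus aureus, which misses an animal lineage in China and labels it human.

I would normally reach for TEX14, the marker of stable bridges. But if fresh bridges lack it, the start of my curve will sag, and I will mistake their ripening for new connections.

That happens in mouse ovaries, where TEX14 is present on about half of RacGAP-positive bridges at E12.5 and about 90% two days later. I cannot assume that sheep behave alike, so I will test it. After validating both antibodies in sheep, I will co-stain every age and image at steps of 0.5 µm or less. RacGAP rings joining two germ cells, counted with TEX14 switched off, will give my curve. The fraction with any TEX14 will get its own plot, as maturity.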